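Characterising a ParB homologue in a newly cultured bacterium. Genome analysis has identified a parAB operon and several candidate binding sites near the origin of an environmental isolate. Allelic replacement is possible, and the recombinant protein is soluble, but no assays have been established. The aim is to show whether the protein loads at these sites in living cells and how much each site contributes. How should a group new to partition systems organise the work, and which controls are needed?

Build the work around ChIP-qPCR in strains with mutated sites, since this measures loading at each site in cells.

First, raise an antiserum against your recombinant protein or tag native parB with 3xFLAG, checking growth and anucleate cell frequency. Meanwhile, test each candidate by gel shift, using roughly 40 bp duplexes, 10 nM to 1 µM protein and a scrambled control.

Next, establish ChIP in exponential cells, starting with 1% formaldehyde for 20 minutes and shearing to 200 to 500 bp. Measure percent input at each site, 2 and 10 kb away, and near the terminus. Include an untagged strain, or a preimmune serum control, and use three independent cultures. One early ChIP-seq run is worthwhile because it can reveal missed sites before you build strains.

Then disrupt both halves of each palindrome, using synonymous changes within genes. Make a strain lacking all sites as your baseline and restore them individually. Single-site strains show what each can do, whereas single knockouts can be masked by spreading from neighbours. Check ParB levels by blot, and include a CTP-binding mutant, which should lose spreading.

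If you cannot recover the strain lacking all sites, the system may be essential, so keep one site and compare the others at a common distant locus. A fluorescent fusion that forms site-dependent foci provides good independent confirmation.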